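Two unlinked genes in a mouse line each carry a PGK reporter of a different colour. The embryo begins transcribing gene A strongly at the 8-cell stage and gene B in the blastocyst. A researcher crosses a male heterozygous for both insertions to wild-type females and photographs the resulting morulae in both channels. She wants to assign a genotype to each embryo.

1. What would most people predict first, and why might it fail?

They would predict four equal colour classes. However, PGK reporters can follow their hosts' zygotic timing, early at Pou5f1 and late at Sox2.

2. What should she expect instead?

For each locus, multiply transmission probability by carrier detectability. A gives about 0.5 × 1 and B about 0.5 × 0, so half show A and half are dark.

3. When should she assign genotypes?

She should wait until after both onsets, in late blastocysts, and confirm by PCR because the evidence covers only two loci.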